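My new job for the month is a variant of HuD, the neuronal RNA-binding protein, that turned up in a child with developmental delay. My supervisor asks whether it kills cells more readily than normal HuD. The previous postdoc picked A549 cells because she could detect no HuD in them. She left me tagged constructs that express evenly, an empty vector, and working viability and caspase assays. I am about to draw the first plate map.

Having no HuD does not mean these cells have nothing that acts like it. Its paralog HuR is widely expressed and binds similar RNAs. Normal HuD on top of HuR might be toxic by itself, and then a harmful variant would look no worse. I know of little evidence on how general that is, so I should test it on this first plate.

I will blot for HuR. If it is abundant, my map gets six conditions, with vector, wild type and variant each under control or HuR siRNA. The siRNA goes in 24 hours ahead. Losing HuR can itself hurt cells, so I need a dose that vector wells tolerate, plus spare wells to verify depletion and even expression at harvest.

I will divide by the matching siRNA's vector value and test the construct-by-siRNA interaction over separate runs. The telling pattern would be wild type recovering while the variant still kills, which an inactive protein would not do. If both kill, I recheck depletion and titrate plasmid. A positive result needs a second siRNA and then patient cells with corrected controls.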